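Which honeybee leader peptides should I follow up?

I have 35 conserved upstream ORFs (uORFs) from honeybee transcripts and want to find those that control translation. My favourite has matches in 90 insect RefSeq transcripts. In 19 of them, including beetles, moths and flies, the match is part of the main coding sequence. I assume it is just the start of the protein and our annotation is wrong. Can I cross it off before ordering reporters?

Best answer: Keep it for now. Genes with real regulatory uORFs can also make fused splice variants. In plants, these can reach about a quarter of homologous transcripts, even across distant lineages, though that evidence rests on one family.

Calculate fused / (fused + separate), using at least ten transcripts. Yours is 19/90, or 0.21. The plant cutoff for setting candidates aside is 0.3, but score known insect regulators the same way and choose a cutoff that keeps them. If yours falls just below it, the question remains open and deserves a reporter.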